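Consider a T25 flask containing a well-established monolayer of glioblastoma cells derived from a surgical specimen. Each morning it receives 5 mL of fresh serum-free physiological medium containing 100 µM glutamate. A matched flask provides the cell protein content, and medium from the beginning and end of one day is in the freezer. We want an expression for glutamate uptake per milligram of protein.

Most people would subtract the final concentration from the initial one and divide by 24 hours. To see what that measures, let P mg of protein consume glutamate at q nmol/hour/mg from V mL. While glutamate is plentiful,

C(t) ≈ C₀ − st, where s = qP/V.

The decline ends at about T = C₀/s. For cultures like this, T can be 3 hours or less, leaving around 21 hours near zero.

Once the medium is exhausted, the endpoint estimate becomes C₀V/(24P). The true rate q has vanished from the expression, which simply spreads the flask's 500 nmol over a day. The estimate is too low by a factor of 24/T, or eight when T is 3.

We therefore need s itself. Sample at 0, 0.5, 1, 2, 3, 6 and 24 hours, subtract cell-free changes, and fit only the early linear points. Then q = sV/P. Require several points well above detection and a slope that holds without the last, or else sample earlier. Laboratories disagree on how general rapid depletion is, so determine T for this flask.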